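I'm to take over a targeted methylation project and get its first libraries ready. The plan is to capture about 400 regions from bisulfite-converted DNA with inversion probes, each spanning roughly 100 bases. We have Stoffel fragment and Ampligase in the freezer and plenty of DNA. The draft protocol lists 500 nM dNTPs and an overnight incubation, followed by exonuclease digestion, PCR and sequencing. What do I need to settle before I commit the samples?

My habit would be to supply generous dNTPs and accept whichever library is most concentrated. But in this reaction, 500 nM can give a smaller share of insert-containing reads than 5–50 nM, and empty circles count toward library concentration too. Labs don't all get the same result, so I need a sequenced pilot.

I'll use 100 ng of converted DNA and 25 pM of each probe. After denaturing, I'll hybridize for an hour at 54 °C and an hour at 50 °C, then fill for 16 hours at 50 °C. I mustn't economize here, since a two-hour fill, 10 ng of input or capture at 57–60 °C each cuts the best insert fraction by more than half.

My starting level will be 50 nM, run alongside 5 and 500 nM, all in duplicate. Reads with under five bases between the arms count as empty. At equal depth, I'll compare insert fraction, unique on-target molecules and coverage.

If 500 nM does as well, the draft level stays. If a lower level wins, I'll write that into the protocol.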